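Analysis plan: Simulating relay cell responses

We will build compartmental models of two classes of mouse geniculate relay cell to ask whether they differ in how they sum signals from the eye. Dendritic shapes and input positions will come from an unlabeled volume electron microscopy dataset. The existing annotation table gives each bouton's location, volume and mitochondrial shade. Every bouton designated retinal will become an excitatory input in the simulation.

Bouton identity will be checked before modeling. Interneuron dendritic terminals (F2 boutons) can also be large with pale mitochondria, so the table alone could turn inhibitory contacts into simulated retinal excitation.

We will inspect and trace every pale or ambiguous bouton, reassigning those that both make and receive synapses or arise from a dendrite with presynaptic sites. Models will run first with candidates traced to axons with consistently pale mitochondria, then with unresolved candidates added. Because findings vary between laboratories, we will count the reassignments to establish whether this matters in our volume.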